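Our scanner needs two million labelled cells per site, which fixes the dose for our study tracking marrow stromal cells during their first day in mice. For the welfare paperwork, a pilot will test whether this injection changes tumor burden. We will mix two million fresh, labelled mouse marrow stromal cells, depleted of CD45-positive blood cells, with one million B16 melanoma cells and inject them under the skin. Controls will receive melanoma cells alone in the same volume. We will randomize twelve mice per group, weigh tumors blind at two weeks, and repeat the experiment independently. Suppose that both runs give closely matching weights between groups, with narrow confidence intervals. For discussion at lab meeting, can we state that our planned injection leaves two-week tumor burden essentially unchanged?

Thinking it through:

Marrow stromal cells can support tumor growth by supplying growth factors, encouraging blood vessels and suppressing immunity, and under some conditions they can restrain it. The balance can depend on the ratio of stromal to tumor cells, though results on this differ between labs, so a flat result at two to one might not hold at other ratios. That would matter for a general claim about stromal biology. Here, however, the scanner fixes the dose at two million, and the pilot tests that dose with the label present. Even if opposing effects happen to cancel, their net effect is what the welfare question concerns.

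The stromal cells might also die or disperse soon after injection, leaving little time to influence the melanoma. Yet the same fate would await them in the tracking study, which follows only their first day. Early loss would help explain an unchanged tumor weight without making the measurement misleading. Similarly, depleting CD45-positive cells removes macrophages and other blood cells that could have effects of their own, but the statement concerns this preparation as injected.

Another possibility is that the added cells contribute enough weight to hide a reduction in melanoma. At a few picoliters each, two million cells occupy several microliters and weigh several milligrams. Two-week B16 tumors from a million cells typically weigh hundreds of milligrams or more, so the added material amounts to a few percent at most, even if all of it persists.

Finally, B16 growth is variable, and twelve mice per group could miss a real difference. That weakness would show up as wide confidence intervals. The supposed intervals are narrow, which directly limits the size of any plausible effect, while randomization, blind weighing and an independent repeat make bias or chance agreement unlikely.

Yes, those results would support the statement with good confidence. It is confined to the injection, outcome and time point actually tested, and it can go to lab meeting as worded.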